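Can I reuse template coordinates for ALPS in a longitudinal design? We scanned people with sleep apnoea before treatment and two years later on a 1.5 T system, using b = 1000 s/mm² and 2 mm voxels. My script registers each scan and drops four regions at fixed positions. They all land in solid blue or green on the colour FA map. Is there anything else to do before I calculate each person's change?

A tensor's main direction stays much the same when a minority of fibres crosses at right angles. What changes is the balance between its two smaller eigenvalues. Your coordinates can thus land on solid colour with ordinary FA and still sample left–right axons that push ALPS upwards. Subtracting visits will not reliably cancel this, because registration varies and white matter changes.

Have the script divide the second eigenvalue by the third and set colour FA to black where λ2/λ3 is over 1.8. This value has little validation across scanners, so try it on a few of your images first. Recognised crossings should disappear while single-direction tracts stay visible. Lock it before the full analysis.

Next, conceal identity and visit, and inspect each region on the blackened image. Shift any that contains black voxels or lesions to a clear 2 × 2 patch in the same band, level with the ventricle bodies.

Publish the change under both placements. An effect that fades may partly concern fibre structure, although the mask can also strip out perivascular signal. Sparse crossings and those under roughly 50° will still slip through.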